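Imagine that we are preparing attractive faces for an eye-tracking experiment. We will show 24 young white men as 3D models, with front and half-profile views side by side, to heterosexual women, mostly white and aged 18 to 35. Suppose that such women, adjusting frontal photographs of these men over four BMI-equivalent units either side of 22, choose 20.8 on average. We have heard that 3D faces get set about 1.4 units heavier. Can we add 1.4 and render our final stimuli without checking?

You can pencil in 22.2, but measure before you render. With faces and raters like ours, women do set two-view 3D models about 1.4 units heavier than matched frontal photographs. They slim the photographs by a little over a unit and leave the models near the starting weight, so copying 20.8 would probably make our faces too thin. That figure belongs to one 3D production method and one set of prototypes, however, and ours may need a different correction.

Here is the step that matters most. Have the same women adjust the same 24 faces in both formats, with the blocks in random order. For each woman, subtract her mean photograph setting from her mean 3D setting. Average those differences, and you have our offset. Compare each format with 22 separately as well, because a pooled mean can show slimming that comes entirely from the photographs.

Next, run the task with a second slider range, say 20 to 28 alongside 18 to 26. Why bother? Perhaps the half-profile reveals something about weight that changes what women like. Or perhaps rendering and landmarking make weight matter less, leaving settings scattered around the middle. Both would produce a mean near 22. If the mean moves toward 24 when the midpoint does, suspect indifference or range bias. Should you also need to separate viewpoint from image production, add a block of 3D faces seen only from the front.

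Notice where our effort goes. Swapping students for online raters moves the mean only about a tenth as much as changing format, so another photograph panel would do little for us.

We will therefore run the paired pilot first. If its offset holds steady across ranges, we will try 20.8 plus that offset, and if it shows no gap, we will keep 20.8.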